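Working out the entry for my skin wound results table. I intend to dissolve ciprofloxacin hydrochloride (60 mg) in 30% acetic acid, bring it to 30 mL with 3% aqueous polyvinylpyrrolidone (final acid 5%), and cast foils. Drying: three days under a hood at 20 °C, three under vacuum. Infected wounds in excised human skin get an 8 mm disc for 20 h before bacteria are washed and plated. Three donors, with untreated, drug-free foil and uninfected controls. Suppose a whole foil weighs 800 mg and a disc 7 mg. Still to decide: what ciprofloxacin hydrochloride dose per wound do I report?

By mass fraction, each disc holds 60 mg × 7/800 = 0.525 mg, assuming an evenly cast foil. Any retained water or acid is included in both weights.

This would overstate the dose if the drug broke down during preparation. However, ciprofloxacin is very stable in mild acid, and substantial breakdown takes conditions such as strong acid with heat, oxidants or intense UV. Acetic acid mainly keeps it protonated and dissolved, polyvinylpyrrolidone is essentially inert here, and six days of unheated drying is gentle.

The calculation holds. Table entry: about 0.53 mg ciprofloxacin hydrochloride applied per wound (nominal content of one 8 mm disc, 20 h exposure).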